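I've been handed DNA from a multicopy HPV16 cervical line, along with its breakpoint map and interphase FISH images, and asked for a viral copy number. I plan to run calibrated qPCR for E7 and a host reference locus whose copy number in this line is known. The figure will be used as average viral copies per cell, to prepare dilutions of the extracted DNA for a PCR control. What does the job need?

Many copies and a breakpoint map make me pause, because a mapped virus-host array can share a cell line with a virus-only tandem array, as it does in W12 subclones. A lone major breakpoint pair and a lone bright focus don't exclude that, even with matching flanking amplification. If I had to say how many copies sat in the mapped array, I would need fiber-FISH for the arrangements and a single-cutter Southern blot for their shares.

But the figure wanted is an average per cell, for diluting extracted DNA. An E7 target counts the same whether its neighbor is host DNA or another viral genome. Any second array would already be in my total, and I am assigning nothing to a locus.

So calibrated qPCR is enough. I'll run standard curves, replicates and no-template controls, then calculate E7 copies divided by reference copies, multiplied by the reference locus's copies per cell. I'll report that as average viral copies per cell and prepare the dilutions from it.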